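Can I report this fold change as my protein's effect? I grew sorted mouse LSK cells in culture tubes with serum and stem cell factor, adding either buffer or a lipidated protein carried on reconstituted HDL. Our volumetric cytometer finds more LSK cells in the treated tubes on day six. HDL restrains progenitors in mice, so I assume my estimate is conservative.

That fold change could overstate your protein's effect. Bare phospholipid/apoA-I disks can increase total and LSK numbers with no detectable β-catenin stabilization. Suppression in mice or LDL-stimulated cultures doesn't predict what HDL does alone in your tubes.

Repeat with buffer, empty disks and loaded disks, matching lipid composition, lipid and apoA-I doses, and feeding. Multiply viable counts by the LSK fraction of viable cells. Within each experiment, report empty/buffer for the carrier and loaded/empty for your protein, for both counts. Evidence here is limited, so let the first ratio settle it for your conditions.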